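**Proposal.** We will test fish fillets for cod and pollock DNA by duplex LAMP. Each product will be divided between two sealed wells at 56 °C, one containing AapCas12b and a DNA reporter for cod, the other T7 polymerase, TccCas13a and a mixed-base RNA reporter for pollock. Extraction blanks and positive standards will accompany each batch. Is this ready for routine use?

**Review.** The species calls rely on each reporter answering to just one nuclease. Such assignments can fail when an enzyme accepts its partner's substrate. Activated AapCas12b can cut mixed-base RNA, so in a shared reaction pure cod might appear to contain pollock. Findings vary between labs, which is why single-tube users should test the Cas12b target alone and, if the RNA channel lights, change to a verified HheCas13a assay with poly(U), which AapCas12b spares.

That error requires contact between the enzyme and the RNA reporter. Here the product is divided before detection, and AapCas12b never enters the pollock well. It cannot contribute to that signal, however much cod is present. Keep TccCas13a and its mixed-base reporter, and run the assay with the blanks and standards proposed.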